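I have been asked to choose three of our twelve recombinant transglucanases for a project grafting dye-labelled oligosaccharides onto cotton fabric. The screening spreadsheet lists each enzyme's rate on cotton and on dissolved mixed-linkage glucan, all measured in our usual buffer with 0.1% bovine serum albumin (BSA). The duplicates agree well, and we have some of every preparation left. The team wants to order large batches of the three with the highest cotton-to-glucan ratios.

Each cotton rate arises from two things: how well the enzyme acts on cellulose, and how many chains it reaches. With only 0.1% BSA, an enzyme may stick where it lands on a fibre, while its glucan rate suffers no such penalty. If our candidates differ in stickiness, I could order the wrong three, however good the duplicates look.

Before ranking, I will run every candidate on both donors at 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA, always using about 20 µl of mix per 20 mg of cotton. If only the cotton rate climbs, I have evidence of a surface effect. If both climb, BSA is probably stabilising the enzyme. Should stocks be too small, I will start with 3%, remembering that this dose comes from a single enzyme and leaves my ranking provisional.

Sticking is only the likely explanation, so I also need to measure retention. For each BSA level, I will keep enzyme on cotton overnight, humid and without acceptor, then elute for about six hours in buffer. I will assay the eluate on glucan and divide its activity by that of an identically processed aliquot that never met cotton. Better recovery at higher BSA would support adsorption.

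Then I can tabulate each ratio beside the lowest BSA concentration that brings the cotton rate near its maximum. Ratios that are still moving cannot count as preferences.

I will titrate on both untreated cotton and cotton pretreated with 6 M NaOH, which can be far more accessible, and give most weight to the form the project will use. Temperature and fabric batch must stay fixed, since warmth and hemicellulose coatings can both shift the ratio. Any booster we consider must work on top of high BSA.

Even this ranking will not reveal intrinsic specificity, so I will confirm the shortlist under our intended grafting conditions before ordering.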